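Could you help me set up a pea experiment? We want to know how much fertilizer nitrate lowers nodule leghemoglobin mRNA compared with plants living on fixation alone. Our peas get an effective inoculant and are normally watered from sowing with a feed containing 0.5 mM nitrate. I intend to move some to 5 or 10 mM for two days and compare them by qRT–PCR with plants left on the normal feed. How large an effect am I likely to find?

Most people would start by setting the normally fed plants to 100%, since they nodulate well. That measures a rise from low to high nitrate, however, and your question needs plants that receive none.

In Lotus japonicus raised without nitrate, two days at only 0.5 mM can remove about one-third to two-thirds of leghemoglobin transcripts, depending on the gene. Pea may behave differently. The effect of continuous feeding is also unsettled, as plants might acclimate or use up the nitrate between waterings. I therefore can't promise a size, but you risk starting from a lowered baseline and finding too small a response. Here is what I would do.

1. Raise inoculated peas on a nitrogen-free solution such as B&D until four weeks after inoculation.
2. Treat for two days with 0, 0.5, 5 or 10 mM KNO₃, alongside a 10 mM KCl group to reveal salt effects. The zero group matters most.
3. Collect all nodules at one plant age.
4. Run a specific assay for each pea leghemoglobin gene. Normalize to the geometric mean of two reference genes, such as ubiquitin and eIF4A, once you have confirmed that they are stable in your samples.
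5. Express every dose, including 0.5 mM, as a fraction of the zero group.

If you hope to let normally fed peas stand in for untreated ones, test that beforehand. Grow about five plants without nitrate and five on your feed, and compare leghemoglobin transcripts, plant mass and nodule mass at matched ages. Should growth or nodule development differ, give some nitrate-free plants 0.5 mM for two days to separate the effect of nitrate from that of development.

Unless that check rules out a difference big enough to affect your conclusion, use nitrate-free peas as the baseline.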